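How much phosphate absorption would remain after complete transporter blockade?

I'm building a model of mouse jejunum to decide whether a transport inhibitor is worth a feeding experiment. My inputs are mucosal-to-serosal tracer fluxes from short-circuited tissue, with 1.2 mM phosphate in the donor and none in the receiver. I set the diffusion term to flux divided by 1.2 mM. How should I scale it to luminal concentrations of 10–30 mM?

Measure the serosal-to-mucosal flux under the mirrored 1.2 mM gradient before scaling anything. In matched, short-circuited tissue, purely passive fluxes should agree. Your diffusion term may contain substantial carrier flux, even if the carrier is sparse and saturated. Scaling that capped contribution with concentration exaggerates what survives blockade and could make a useful inhibitor look pointless. Set P ≈ reverse flux/1.2 mM, model diffusion as P·C, and put the forward excess in a separate saturable term. Secretion or damaged edges can still inflate P, and predictions for living mice need testing.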